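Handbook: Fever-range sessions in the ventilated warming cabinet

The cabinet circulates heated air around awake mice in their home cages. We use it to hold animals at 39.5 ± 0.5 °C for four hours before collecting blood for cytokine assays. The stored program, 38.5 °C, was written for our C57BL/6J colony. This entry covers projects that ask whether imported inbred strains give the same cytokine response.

The customary shortcut is to load the stored program for every import, but the air temperature that produces a given body temperature can vary by about 5 °C with strain. C58/J reaches our target at 33.5 °C and goes over 40 °C on the stored program. Establish a program for each arrival as follows.

1. Clear the limits below with the veterinarian, and implant transponders three or more days ahead. The cabinet display cannot tell you how hot a mouse is.
2. **Start two or three animals near 33.5 °C.** Starting too cool only costs time, whereas starting too warm can injure them. Make no exception for strains with low resting temperatures, because C58/J itself rests cooler than C57BL/6J.
3. Maintain roughly 30% humidity, since moisture affects heat loss. Inject 0.5 ml of saline at hours zero, two and four to replace fluid, and treat unheated controls identically.
4. Take readings every five minutes until they settle, then at least every twenty, to catch a climb early.
5. Increase by 0.5–1 °C only after a plateau below target. Adjusting while the animals are still warming invites overshoot.
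6. Reduce the heat as the hottest mouse nears 40 °C, because averages hide individuals. Remove and cool any that is distressed or reaches 40.5 °C.
7. Bring the cabinet down through 32 °C, 28 °C, 23 °C and room temperature, allowing twenty minutes per stage. Sudden cooling risks hypothermia.
8. Save the program only when every mouse stays in range throughout, and report it with the results. Cytokine comparisons require equal body temperatures.

The quoted values derive from one laboratory's young adult males, measured under the skin. Repeat the check after changing cabinet, humidity, sex or age. Do not use them for heat pads or anaesthetized animals.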